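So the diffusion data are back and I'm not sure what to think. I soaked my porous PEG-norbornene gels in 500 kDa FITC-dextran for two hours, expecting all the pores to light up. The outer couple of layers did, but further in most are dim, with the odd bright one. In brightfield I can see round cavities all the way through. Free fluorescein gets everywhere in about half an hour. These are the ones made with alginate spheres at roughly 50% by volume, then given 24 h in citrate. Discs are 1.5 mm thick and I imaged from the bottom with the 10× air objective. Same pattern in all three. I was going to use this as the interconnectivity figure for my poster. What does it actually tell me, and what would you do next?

Most likely your pores are largely closed off from one another, so I wouldn't present this as evidence of interconnectivity. Fluorescein passes through the PEG itself, and brightfield only shows that cavities exist. The dextran needs openings, so the odd bright pore probably has a route to the surface that its neighbors lack.

There are three explanations worth separating:

1. The spheres didn't touch enough. At 50% by volume, many stay separated by a skin of PEG. Pack them by centrifuging in precursor and removing the excess, aiming for 65 to 70%, and cure under gentle compression.

2. The soak was too short. This dextran diffuses only about half a millimeter in two hours even in free solution, and narrow openings slow it further. That could explain a dim center, though it accounts less well for bright pores beside dim ones.

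3. Alginate is still in the cavities. Citrate liquefies it, but the long chains, even in low-viscosity grades, can stay trapped and partly exclude dextran. Further washing or alginate lyase helps where there are openings, but sealed pores need better packing. Retention varies between gels, so check yours with labeled alginate in dextran-free discs. If it lingers, try shortening the chains before making spheres (stir at 20 mg/mL and 80 °C for three days, covered, then dialyze at 3.5 kDa and freeze-dry), leach for 48 hours and recheck.

I'd first put your existing discs back in dextran for two to three days, rocking in the dark. Then cut one in half and immediately image the cut face, focusing below the opened pores. This also avoids the signal loss you get deep in a sample. If the center has filled, the pores are connected and two hours was too short. If it's still patchy, treat with lyase and repeat. Pores that stay dark are effectively sealed to this probe.

Include a nonporous disc to confirm that the PEG excludes dextran. If tighter packing fails, try sintered PMMA beads, whose fused contacts guarantee openings, though they need solvent leaching.

For the poster, plot the fraction of filled pores against depth at both times and call it "dextran accessibility". If you need connections big enough for cells, measure the openings too.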